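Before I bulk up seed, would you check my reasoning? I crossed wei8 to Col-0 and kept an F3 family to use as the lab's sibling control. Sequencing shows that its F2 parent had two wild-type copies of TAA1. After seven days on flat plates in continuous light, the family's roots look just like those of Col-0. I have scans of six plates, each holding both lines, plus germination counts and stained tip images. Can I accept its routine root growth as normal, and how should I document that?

The parent's two wild-type copies of TAA1 are what matter here, because they mean this family did not inherit wei8. Had it been homozygous for that mutation, normal length on flat, lit plates would have told you little, and you would have needed upright plates with three dark days and four light days to expose the weakness. Your family has no such allele to conceal, so take its appearance at face value and finish the usual comparison.

1. File the parent's sequencing trace with the seed record, and match the plant identifier to the packet and plate labels.
2. Calculate the germination percentage for each line. Apply one exclusion rule to both, such as omitting ungerminated seeds and seedlings damaged in handling, and record what you omit.
3. Set the scale on each scan and trace every eligible primary root from the hypocotyl junction to the tip, with the line names hidden.
4. Average the lengths for each line on each plate. Subtract the Col-0 mean from the family mean, giving six paired differences. Plates are your replicates, since seedlings on one plate share an environment.
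5. Calculate the mean difference and its 95% confidence interval. For six plates, this is the mean ± 2.571 × s/√6, where s is the standard deviation of the differences. Judge the interval against the smallest difference that would matter in your experiments, chosen before you calculate it.
6. Review the tip images under coded names, noting whether the cell files are orderly and the meristems are similar in size.
7. Write down the medium, temperature, seedling age, plate position and lighting with the results.

If the interval lies within your tolerance and germination and tips are comparable, accept the family as your control. Bulk it beside the lines it will be compared with, so that the seed lots share their age and parental environment.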